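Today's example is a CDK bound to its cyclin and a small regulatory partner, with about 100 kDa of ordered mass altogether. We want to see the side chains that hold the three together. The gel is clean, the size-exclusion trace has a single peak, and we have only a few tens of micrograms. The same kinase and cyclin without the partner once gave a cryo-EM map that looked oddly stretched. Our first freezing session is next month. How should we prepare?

Most people would freeze in plain buffer and optimise the ice, but perfect ice can still hold particles that all face one way. That stretched map is our warning of preferred orientation. Could we tilt later? A single view tilted by θ covers a fraction sin θ of Fourier space, so 30° buys only half, through effectively thicker ice. Detergent often takes several times more protein.

So we treat the sample on the first day. Order a cryo-EM additive peptide now. The one to ask for resembles the amino terminus of cyclin B1, with five lysines among 21 residues, scattered aliphatics, no aromatics and a charge around +4. Don't assume that any similar peptide will do.

On the day, dilute to about 0.4 mg/mL in 40 mM HEPES at pH 7.9, with 200 mM KCl and 2 mM MgCl₂. Working on ice, add any ligand and 200 µM peptide, about fifty molecules per complex. Leave the peptide out of one aliquot. Pipette 4 µL onto plasma-cleaned R1.2/1.3 holey gold at 5 °C and 100% humidity, blot for one to two seconds, and plunge.

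Now comes the decision that matters. Take at least 500 movies, classify in 2D and refine in 3D as they arrive, and compare viewing angles and directional resolution with your untreated sample. Only a grid with widely spread views and unstreaked density earns a long session. You need this control because the evidence comes from one laboratory, and competition for the air–water interface is still only a plausible explanation.

If the grid passes, plan on tens of thousands of movies at 300 kV, with about 0.5 Å pixels, 70 electrons/Å² and 0.8–1.8 µm underfocus. Afterwards, ask whether stray density, especially in substrate grooves, is your additive. If the grid fails, consider removing flexible domains, and then turn to detergent or tilt.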